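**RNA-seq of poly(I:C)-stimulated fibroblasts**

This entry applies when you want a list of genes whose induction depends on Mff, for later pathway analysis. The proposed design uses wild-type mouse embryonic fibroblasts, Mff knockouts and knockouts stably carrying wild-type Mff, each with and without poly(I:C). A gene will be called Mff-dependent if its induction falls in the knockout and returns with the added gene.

1. **Test the add-back's function before making libraries.** In these cells, a stable wild-type line can express Mff without recovering cytokine induction, because the protein is heavily phosphorylated at the AMPK site S146 (isoform 8 numbering). Your filter would then discard truly Mff-dependent genes, and the pathway analysis would inherit the error.

2. **Run a small stimulation.** Transfect add-back, empty-vector knockout and wild-type cells with 1 µg/mL low-molecular-weight poly(I:C). Keep unstimulated wells so that each line has its own baseline.

3. **Measure IFN-β mRNA at 8 h.** The deficit is pronounced then. By 24 h the wild-type response has waned, and the lines may look alike.

4. **Judge by induction.** Keep any add-back, stable ones included, that clearly outperforms the knockout and moves toward wild type. Imaging cannot substitute, since S146D gives fission without cytokine rescue and S146A gives rescue without obvious fission.

5. **Investigate a failure by blotting phosphorylated and total Mff.** Treat wild-type cells for 2 h with 2 mM AICAR as a high reference or 20 µM compound C as a low one. Some phosphorylation is compatible with function, so a band alone does not disqualify a line.

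6. **Replace a failed line, normally by transient transfection.** Use wild-type Mff without selection, holding total DNA at 1.25 µg per well with empty vector. Mff delivered this way is only partly phosphorylated and restores the response.

7. **Use S146A if the replacement must be stable.** Transfect 1.25 µg per well of a six-well plate, culture for 24 to 48 h, and select with 2 µg/mL puromycin for about 10 days. It rescues cytokines, but dampens their suppression by oligomycin, which matters if you add an energy-stress arm.

8. **Repeat steps 2 to 4 on the replacement.** Set aside part of the 8 h RNA, and submit it for sequencing only when IFN-β rescue is confirmed.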